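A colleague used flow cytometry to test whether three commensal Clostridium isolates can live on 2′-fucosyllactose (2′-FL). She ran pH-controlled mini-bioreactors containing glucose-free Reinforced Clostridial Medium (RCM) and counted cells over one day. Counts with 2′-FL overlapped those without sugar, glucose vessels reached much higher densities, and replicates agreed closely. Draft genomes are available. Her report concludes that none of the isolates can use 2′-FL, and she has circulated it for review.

The counts support only the statement that 2′-FL gave no extra growth in RCM over that day. Every vessel shared a basal medium, and that medium can hide the ability being tested. Precise counting and close replicates cannot expose a bias common to all vessels. Nor can the glucose control, since glucose bypasses the machinery needed for 2′-FL.

Some clostridia that appear inactive in RCM consume this sugar in yeast-Casitone medium. That knowledge rests on one species and has no established mechanism, so these isolates need their own test.

Start with the genomes. Look for an intact GH95 fucosidase, a signal peptide on it, and a fucosyllactose transporter with its binding protein. A secreted enzyme, or an internal one with the transporter, gives good reason to suspect the medium. An internal enzyme with no uptake route would not justify a long search through further broths.

Next, run RCM and yeast-Casitone side by side. The latter is YCFA without fatty acids, typically containing 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. Supply 1% 2′-FL, and include no-sugar, glucose, uninoculated and known-user vessels for each medium. Count for 48 hours. Subtract the area under each no-sugar curve from its 2′-FL counterpart, and weigh the difference against replicate variation.

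Above all, measure the remaining sugar even where counts stay flat. Thin-layer chromatography against uninoculated medium, 2′-FL, lactose and fucose will do. If lactose and fucose both build up, only cleavage is shown, whereas leftover fucose alone is consistent with lactose use. Compare acetate and butyrate with the no-sugar vessels too.

Finally, score each isolate separately. Sugar loss with extra cells or acids in either medium makes it a user, with the medium and extent stated. Intact sugar in both, while the known user consumes it, warrants "use not detected" under the listed conditions. The present report should say "undetermined".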